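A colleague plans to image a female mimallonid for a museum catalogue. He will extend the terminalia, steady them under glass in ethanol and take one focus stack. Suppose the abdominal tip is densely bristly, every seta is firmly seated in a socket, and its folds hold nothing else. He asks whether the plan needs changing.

Extend the terminalia and take the stack as planned. A picture taken only after extension can mislead when a female carries loose material, as in Micrallo minutus, where a pouch packed with unattached setae loses most of them as the tip is drawn out. That calls for earlier photographs and saving the contents. Here the setae are all anchored and nothing is lodged among them, so there is no loose load to lose. The extended view will represent this female properly, and the plan should go ahead unchanged.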